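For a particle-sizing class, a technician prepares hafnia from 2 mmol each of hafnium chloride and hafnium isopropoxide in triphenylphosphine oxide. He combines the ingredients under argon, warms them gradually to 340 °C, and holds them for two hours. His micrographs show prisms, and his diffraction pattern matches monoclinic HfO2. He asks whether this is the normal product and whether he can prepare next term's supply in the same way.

The answer follows from how the crystals come to have their shape and phase.

1. Micrographs and diffraction patterns record the outcome of nucleation and growth, which can begin before a flask reaches its final temperature.
2. The heating history therefore matters when early growth leads to a different product. This happens in trioctylphosphine oxide, where a slow climb gives monoclinic rods, apparently through nucleation between 200 and 340 °C. In that solvent, tetragonal dots are made by dropping the mixed solids into liquid already at 340–390 °C.
3. This technician uses triphenylphosphine oxide. It gives monoclinic prisms, and adding the precursors hot makes essentially no difference to their size or shape.
4. His gradual heating has therefore cost him nothing, and the data can be read at face value.

He should label the sample as monoclinic HfO2 prisms and repeat his procedure, combining the reagents, ramping to 340 °C, and holding for two hours. For each new batch, he should record a diffraction pattern and measure a few hundred particles to give the class a reference size.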